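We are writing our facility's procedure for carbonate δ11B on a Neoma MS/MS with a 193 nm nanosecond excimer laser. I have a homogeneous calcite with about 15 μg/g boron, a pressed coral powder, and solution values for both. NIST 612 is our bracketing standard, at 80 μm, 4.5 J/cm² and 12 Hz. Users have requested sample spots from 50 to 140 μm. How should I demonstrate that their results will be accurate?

Write in the rule that the glass diameter follows the sample diameter to within 10 μm, with the same fluence, repetition rate and mode. Leaving it at 80 μm is likely to make large-spot results too heavy, contrary to the light bias familiar from older machines. Apply the rule to the coral pellet too, without compensating for its faster ablation.

This behaviour has little independent confirmation, so document it yourself.

1. Clean the skimmer cone and choose a session stable enough to resolve shifts under 1‰.
2. Hold the glass at 80 μm and run the calcite in triplicate at 50, 80, 110 and 140 μm.
3. Plot δ11B(d) − δ11B(80 μm) against (d/80)². Look for little change up to one and increasing values beyond it.
4. Repeat with shallow transects. If the increase persists, down-hole fractionation is an unlikely cause.
5. At each size you will offer, match the glass and compare both carbonates with their solution values. Require agreement within combined uncertainty, with no dependence on signal or B/Ca.

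Use the plot to justify the rule. Its slope will not transfer reliably to users' materials as a correction.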